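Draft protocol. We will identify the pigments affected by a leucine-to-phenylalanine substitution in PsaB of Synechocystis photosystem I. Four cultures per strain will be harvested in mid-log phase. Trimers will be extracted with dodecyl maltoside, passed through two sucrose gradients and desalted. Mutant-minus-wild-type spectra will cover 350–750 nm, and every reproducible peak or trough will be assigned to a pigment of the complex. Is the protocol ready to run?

Comments. The last step equates being in the same place with being bound in a site. Where a method can't distinguish these, bystanders swell the bound population. In membrane simulations, calcium ions still wrapped in water can sit at the same depth as ions touching lipids, so depth alone doesn't show binding.

Position in a gradient is similarly ambiguous. Loosely held carotenoid can accompany trimers through both spins, unequally between strains, and mimic a mutation effect at 350–520 nm. A wild-type surplus would read as pigment lost from the mutant, and a mutant surplus as gain. Desalting is unlikely to help, and four replicates can repeat one bias. Please add these steps.

1. Measure aliquots after the second gradient, at an absorbance near 0.8 at 680 nm.
2. Dilute the rest twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside.
3. Run both on 10–30% sucrose gradients in that buffer, at 240,000 × g for 12 hours.
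4. Remeasure the trimers, scale by 550–750 nm area, and overlay the differences from both stages.
5. Repeat the gradient if the carotenoid feature only shrinks. Assign only features that persist and exceed the variation between wild-type preparations.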